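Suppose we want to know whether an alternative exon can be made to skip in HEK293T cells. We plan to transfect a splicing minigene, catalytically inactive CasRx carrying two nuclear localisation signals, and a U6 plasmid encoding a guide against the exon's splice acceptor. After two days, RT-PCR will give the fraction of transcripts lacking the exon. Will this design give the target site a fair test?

Work backwards from the bands on the gel. Extra skipped product appears when CasRx covers the acceptor before the spliceosome uses it. Covering it requires a protein loaded with guide, so protein, guide and target must meet. The design therefore depends on where each one is.

U6 guides for CasRx remain mostly in the nucleus, even when the protein is cytosolic. If the protein has to act on mRNA in the cytosol, this leaves it short of guide, and a good site can look poor. Such experiments call for a modified U1 cassette, whose capped guides reach the cytosol.

Now place the three components of this experiment. The pre-mRNA is spliced in the nucleus. The two localisation signals send CasRx there, and U6 supplies the guide there. All three already share a compartment, so exporting the guide has nothing to offer.

It follows that the design is a fair test. Keep U6, transfect in replicate, and compare the skipped fraction with that from a non-targeting U6 guide.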